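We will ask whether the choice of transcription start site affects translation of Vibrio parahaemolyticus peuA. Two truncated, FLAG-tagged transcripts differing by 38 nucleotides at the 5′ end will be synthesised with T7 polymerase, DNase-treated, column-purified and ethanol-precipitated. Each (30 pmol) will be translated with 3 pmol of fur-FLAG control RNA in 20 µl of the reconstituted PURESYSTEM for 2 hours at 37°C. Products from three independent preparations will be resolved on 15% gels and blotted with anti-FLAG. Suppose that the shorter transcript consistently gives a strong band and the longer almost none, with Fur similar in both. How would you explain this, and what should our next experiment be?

If I imagine this conclusion turning out wrong, I look first at what Fur can't see. Similar Fur bands tell me that both reactions translate and that neither preparation carries a general inhibitor or much RNase. They don't tell me that the longer peuA RNA itself was present and intact.

Could it have been lost or degraded? To give almost no band, most of it would have to disappear in three independent preparations while the shorter one survived. Columns and ethanol hardly distinguish transcripts of this sort differing by 38 nucleotides, and measuring out 30 pmol after purification corrects for recovery. The reconstituted system has little nuclease activity, and 1.5 µM template is generous, so modest decay wouldn't erase the product. Selective destruction is unlikely, and a denaturing gel would check it cheaply.

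Could I be missing the protein on the blot? Both RNAs should encode the same tagged product, so transfer and detection should be equal. That leaves the extra leader acting on translation. With no cellular regulatory proteins or small RNAs supplied, the simplest mechanism is that it pairs with the Shine-Dalgarno sequence or start codon region and blocks ribosome binding.

I'd therefore conclude that start site choice controls peuA translation in this system, most likely because the longer RNA folds to hide its initiation region while the shorter leaves it open. Next I'd predict the pairing, mutate the extra 38 nucleotides to disrupt it, and make compensatory changes that restore it while sparing the Shine-Dalgarno sequence and start codon. Translation should recover with disruption and fall again with restoration. I'd check the RNAs before and after incubation in that same experiment, then use toeprinting to confirm the initiation block and reporter fusions to test it in Vibrio.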